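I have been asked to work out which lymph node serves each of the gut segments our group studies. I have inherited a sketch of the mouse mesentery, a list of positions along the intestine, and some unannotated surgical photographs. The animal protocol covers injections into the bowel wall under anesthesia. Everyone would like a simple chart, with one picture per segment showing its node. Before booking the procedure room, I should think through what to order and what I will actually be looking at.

Each picture will come from pigment leaving a pocket under the serosa and riding the lymph to a node. So my chart can only be as good as the pigment's ability to enter lymphatics without wandering.

My instinct would be Evans blue or Chicago blue, but at 2% they spread enough to blur neighboring territories. My fallback would be India ink or graphite, but those hold their position without visibly draining. I could waste mice correcting injections that were already fine.

I will order black Chinese calligraphy ink, specifically AMI, because it holds its position and also gets to the node in seconds. I cannot say why the blacks differ, as particle size and binder are only guesses. With just qualitative evidence on one brand apiece, I want an ileal trial run first, undiluted, requiring a tight spot and a dark vessel and node by sixty seconds.

For each segment, I will expose the nodes, start filming, inject 10 µl through a horizontal, bevel-up 29G needle, and take my picture at one minute. If I get proper pockets and no movement, the ink gets changed first.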